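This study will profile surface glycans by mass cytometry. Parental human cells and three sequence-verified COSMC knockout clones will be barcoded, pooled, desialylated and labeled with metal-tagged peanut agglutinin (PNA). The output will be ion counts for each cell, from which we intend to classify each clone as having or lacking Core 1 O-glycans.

Genotype will not decide the classification, because the supposed pseudogene COSMC2 seems able to keep a little Core 1 synthase, C1GALT1, working without COSMC.

We will add barcodes for a C1GALT1 knockout and a COSMC/COSMC2 double knockout. With the former as background, we will compute (clone − background) / (parent − background) as relative PNA binding. Clones consistently above background will be classified as probably retaining Core 1, however dim they look beside the parent. Support for this backup chaperone is limited to lectin staining, so we will credit COSMC2 only if the double knockout loses the excess signal.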